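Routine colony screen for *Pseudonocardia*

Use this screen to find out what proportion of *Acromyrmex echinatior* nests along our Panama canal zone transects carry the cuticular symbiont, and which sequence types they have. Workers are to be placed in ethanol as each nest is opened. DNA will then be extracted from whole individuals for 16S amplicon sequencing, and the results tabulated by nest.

Whole-body DNA is ambiguous when a species can house *Pseudonocardia* in its gut, as lower attines and *Mycetomoellerius zeteki* do. Panamanian leaf-cutting ants, including *A. echinatior*, lack it in the gut, so there is no gut signal to mistake for a surface one. These workers are also preserved at the nest, which rules out changes in captivity. Whole-ant extraction is appropriate.

1. **Take several newly emerged workers and several foragers per nest.** Bacterial cover varies with age, so a single age class can give an unrepresentative picture.

2. **Give each ant its own labelled tube, and clean the forceps between ants.** This prevents transfer of bacteria and ties every result to a nest.

3. **Leave the body surface unsterilized.** Bleaching would destroy the DNA that the screen is meant to detect.

4. **Homogenize each ant by bead beating and extract its DNA.** Actinobacteria have tough walls, and gentle lysis can underrepresent them.

5. **Include an extraction blank, a no-template control and a known positive in each batch.** The first two reveal contamination, while the third shows that the assay worked.

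6. **Amplify and sequence the same 16S region throughout, retaining exact sequence variants.** Clustering at 97% similarity can merge closely related types.

7. **Apply a detection threshold chosen in advance, and repeat samples with too few total reads.** A failed library says nothing about whether the ant carried the symbiont.

8. **Count a nest as positive if any worker passes the threshold.** Divide positive nests by nests successfully screened, and give a binomial confidence interval. The nest is the unit because nestmates are not independent.

Run the screen on whole workers without dissection, and enter the positives as records of cuticular *Pseudonocardia*.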